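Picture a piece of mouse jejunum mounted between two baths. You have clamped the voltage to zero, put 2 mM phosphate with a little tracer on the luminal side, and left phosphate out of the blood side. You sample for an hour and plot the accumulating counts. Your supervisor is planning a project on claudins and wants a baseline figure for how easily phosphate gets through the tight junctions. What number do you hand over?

You need another measurement first. I know the argument for skipping it: NaPi-IIb is scarce here, its Km is around 50 micromolar, and so it saturated long ago. But a saturated carrier is working flat out. What tells you diffusion is any faster? At this concentration, the carrier could be doing most of the work, and it will happily give you a straight line under voltage clamp.

So take the neighboring piece and turn the experiment around. Put the same phosphate and tracer on the blood side, with none in the lumen. Call that flux Jba and your original flux Jab. If only diffusion operates, they match. If Jab is bigger, the difference estimates active flux, and your permeability P is roughly Jba divided by the donor concentration C. Had you used Jab when half of it was active, you would have doubled the answer.

Now choose a concentration for each route. Try 0.1 millimolar for the carrier and 70 for diffusion, in Ringer at pH 6 to limit calcium phosphate precipitation. Refine these using Jab = Vmax·C/(Km + C) + P·C. Your difference at 2 millimolar approximates Vmax. The routes tie at about Vmax/P, and you need nine times that to bring the carrier down to a tenth. The evidence behind these starting values is slim, so put a confidence interval on Jab/Jba and see whether it sits tightly around one at your high concentration.

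Then check electrically. Perfuse low sodium chloride followed by high phosphate on one side, and repeat on the other. Subtract liquid junction potentials, use Goldman–Hodgkin–Katz for permeability ratios, and use resistance for absolute values. Also run ileum as your positive control, since it should beat jejunum at 0.1 millimolar.

Finally, watch your claims. Secretion and crushed edges raise reverse flux. Naming NaPi-IIb takes an inhibitor or a knockout. And 70 millimolar exceeds normal luminal levels and can create osmotic and electrical gradients, so it cannot give you the passive share in a living mouse.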